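A trace of thimerosal, just 0.005%, can change the curve of a vaccine potency assay. This preservative follows the sample onto the antibody plate and weakens the colour, possibly by harming the reagents. Because less colour means more antigen in that assay, a preservative-free standard can flatter the vaccine.

Now take oxidised glutathione in blood, measured by how fast an enzyme works. Wash the sample with dichloromethane and it reads low against unwashed standards, probably because dissolved solvent inhibits the enzyme. In each case, something rides along with the sample that the standard never meets.

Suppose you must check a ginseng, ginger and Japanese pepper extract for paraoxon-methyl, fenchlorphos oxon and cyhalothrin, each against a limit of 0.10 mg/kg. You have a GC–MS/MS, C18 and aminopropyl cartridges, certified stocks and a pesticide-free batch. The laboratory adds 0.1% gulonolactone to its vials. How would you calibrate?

Ask what else is in the sample vial, since anything that mutes the response will be mistaken for a change in amount. Our thimerosal, or our leftover solvent, is herbal material that survives cleanup. But a smaller peak means less pesticide, so we would err downward, as with glutathione, and pass a bad lot.

You may have learned that matrix makes oxons read high. Here these two can read about half their true value against solvent standards. And matching the additive, which serves for the vaccine, isn't enough. The shortfall occurs with gulonolactone on both sides, and may arise from its combination with matrix. Yet cyhalothrin does better with it.

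So match both. Clean up the pesticide-free batch, prepare standards in it bracketing 0.10 mg/kg, and add the same protectant. Then extract three independent spikes at the limit, and demand 70–120% recovery for each compound, with no more than 20% relative standard deviation.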